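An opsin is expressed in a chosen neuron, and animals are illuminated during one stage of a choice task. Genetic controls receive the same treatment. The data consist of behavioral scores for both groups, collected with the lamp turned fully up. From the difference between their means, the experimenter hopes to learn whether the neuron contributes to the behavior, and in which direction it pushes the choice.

Measure that difference at several light doses, including dim ones, before interpreting its absence or its sign. The reason follows from how a score arises.

At dose d, write the control mean as C(d) = B + L(d), where B is baseline behavior and L is the response to light itself. The experimental mean is E(d) = B + L(d) + N(d), where N is the additional change due to the opsin. Subtraction gives E(d) − C(d) = N(d), provided both groups receive the same dose.

Now N depends on the opsin, the membrane and feedback from the circuit. Nothing forces it to grow with d. It can shrink to zero and, with activation, reverse. Thus N(maximum) = 0 does not imply N(dim) = 0, whatever the sample size. The procedure follows.

1. Sample N widely, starting at 1, 5, 20 and 100 percent. Keep the top dose, since some effects need it, and extend the range if an effect appears only at an end.
2. Define d physically, because percentages differ between chambers. Record irradiance at the animal, pulse frequency, duty cycle and duration, varying only one. Mean irradiance equals peak irradiance times duty cycle.
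3. Measure C at every dose, lighting only the event under test.
4. Estimate each N with a confidence interval, correcting for multiple comparisons. Test the genotype-by-dose interaction before claiming that doses differ.
5. Check locomotion, since impaired movement invalidates choice scores.
6. Replicate effective doses in new animals, ideally recording the neuron at effective and ineffective doses. Repeat the series for each driver and opsin.

Report all doses, reserving "not required" for negligible effects throughout with verified inhibition. This argument shows that effects can be missed. Evidence on why and how often remains thin, and no dose is known to be best in general.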